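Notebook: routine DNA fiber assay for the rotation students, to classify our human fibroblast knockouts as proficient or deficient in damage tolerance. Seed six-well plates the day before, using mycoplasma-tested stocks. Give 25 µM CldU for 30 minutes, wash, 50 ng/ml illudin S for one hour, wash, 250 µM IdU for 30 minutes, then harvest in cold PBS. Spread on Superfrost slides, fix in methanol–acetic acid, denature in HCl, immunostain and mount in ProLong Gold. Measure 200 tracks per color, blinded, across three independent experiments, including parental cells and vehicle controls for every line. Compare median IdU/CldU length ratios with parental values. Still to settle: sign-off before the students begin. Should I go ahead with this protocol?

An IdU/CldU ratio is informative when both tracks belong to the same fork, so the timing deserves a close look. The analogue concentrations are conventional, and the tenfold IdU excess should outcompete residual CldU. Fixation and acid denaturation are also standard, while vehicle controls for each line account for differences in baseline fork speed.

Forks will move, finish and start during the unlabeled hour, so many tracks cannot be paired. Pairing is only needed for per-fiber ratios, however. Dividing the median IdU length by the median CldU length still compares fork progression before and after treatment, provided the vehicle ratios stay near one.

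The other timing question is whether the second pulse falls when proficient and deficient cells actually differ. Ultraviolet lesions exist as soon as the cells are irradiated, but illudin S must first be activated inside the cell. Nothing in the protocol establishes that one hour is enough, and general principles cannot settle it. What has been observed experimentally with illudin S is that its effect builds for hours after removal, probably because adducts form slowly. Deficient fibroblasts labeled at once show little shortening, and the defect becomes clear roughly three hours later. As written, the assay could pass a defective knockout as proficient.

I would wash out the drug and wait about three hours in plain medium before IdU, treating vehicle wells identically and not requiring the colors to touch. The evidence for that exact interval is thin, so sign-off should follow a small pilot of zero, one and three hours showing that a PCNA-K164R control separates from parental cells.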